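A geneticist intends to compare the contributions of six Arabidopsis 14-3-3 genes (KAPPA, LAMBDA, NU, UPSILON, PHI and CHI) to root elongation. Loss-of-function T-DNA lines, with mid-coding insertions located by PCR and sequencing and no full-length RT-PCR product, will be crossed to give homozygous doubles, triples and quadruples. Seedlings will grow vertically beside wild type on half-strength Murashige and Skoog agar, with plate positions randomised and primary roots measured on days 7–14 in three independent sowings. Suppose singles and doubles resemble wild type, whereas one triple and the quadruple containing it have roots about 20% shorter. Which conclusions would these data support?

Let's start with what touches the seedlings. Seed sterilisation and chilling can affect germination, while agar, salts, light and plate sealing all influence root growth. But wild type shares those conditions, and positions are randomised. We would need a handling effect that picks out the same two related genotypes in three sowings, which is unlikely. An inherited germination delay could do that, but it would need to be roughly one to three days, and our time course would expose it as a gap with similar growth slopes.

Next we ask what the T-DNA does besides interrupting its gene. It carries a resistance marker, but these plates contain no selective agent. It could leave a truncated protein, although half a 14-3-3 cannot form a normal binding groove, and the healthy singles and doubles argue against a poisonous fragment. It can also bring along unrelated mutations. Those would have to be silent in the parents and doubles yet cost 20% in both higher mutants. That is possible, but much less likely than overlap among closely related proteins.

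We can therefore conclude that the three genes in that triple redundantly promote primary root growth under these conditions. Provided all three constituent doubles were tested, any one of the three suffices for roughly normal length. The fourth gene adds no detectable contribution in that background, and if other triples are normal, the identity of the missing genes matters beyond their number. We cannot rank the three, assign a cellular mechanism, or exclude roles for the others in untested combinations.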